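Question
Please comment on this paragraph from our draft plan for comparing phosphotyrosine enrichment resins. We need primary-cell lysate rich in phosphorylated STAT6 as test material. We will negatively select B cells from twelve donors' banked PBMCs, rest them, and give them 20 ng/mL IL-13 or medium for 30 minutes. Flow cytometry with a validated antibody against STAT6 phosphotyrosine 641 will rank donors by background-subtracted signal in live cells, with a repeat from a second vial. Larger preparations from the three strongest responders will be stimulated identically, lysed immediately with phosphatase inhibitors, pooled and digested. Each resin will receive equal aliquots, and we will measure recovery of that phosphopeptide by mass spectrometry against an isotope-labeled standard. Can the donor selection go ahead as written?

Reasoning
What this screen has to deliver is three donors whose B cells yield plenty of STAT6 phosphorylated at tyrosine 641. My first question is whether the stimulus suits the cells. I know that human B cells, particularly naive ones, carry the IL-13 receptor, and 20 ng/mL for 30 minutes is a reasonable exposure. Negative selection leaves them largely free of bound antibody, while resting lets thawing stress subside.

Could the antibody rank something other than the desired material? It reads the same phosphosite that the mass spectrometer will measure, and it is validated. Subtracting the medium control removes basal phosphorylation along with nonspecific staining, so I might undervalue a donor with high constitutive signal. Resting B cells should have little of that, however, and a large induced signal still means abundant phosphoprotein. Staining requires fixation and permeabilization, but gating live cells with a fixable dye is routine.

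Donors might differ because of their naive cell proportions, receptor levels or tolerance of freezing. Those would matter in a study of why people respond differently. Here any reproducible cause of high signal is useful, because the larger preparations come from the same banked donors and receive the same treatment. The second vial already guards against a lucky thaw.

Flow measures signal per cell, so it does not guarantee total yield, and small resting B cells contain little protein. That governs how large the preparations must be, but gives me no reason to prefer weaker responders. Loss of phosphate during harvest is addressed by immediate lysis with inhibitors.

Might those inhibitors affect the resins? Vanadate resembles phosphate and could compete for binding, but ordinary desalting of the digest removes it, and it has no bearing on donor rank. Nor can I see donor choice favoring a resin, since each receives the same pool and recovery of the same peptide is measured against a labeled standard. Even a slightly mistaken ranking would only cost some signal.

None of these objections holds up, and I am confident that donor selection can go ahead as written.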